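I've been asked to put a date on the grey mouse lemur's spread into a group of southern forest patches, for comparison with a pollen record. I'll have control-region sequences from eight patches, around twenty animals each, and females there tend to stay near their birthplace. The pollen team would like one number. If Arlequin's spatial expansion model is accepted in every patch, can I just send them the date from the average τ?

I shouldn't promise one number yet. Acceptance can leave an entire peak unexplained: in strongly structured grey mouse lemurs with two nonzero mismatch peaks, the model fits one and still passes. τ sits near whichever is dominant in a patch, so the dates can differ severalfold. Their average might land where there is no peak at all.

My first job is to put the model's curve on each polymorphic patch's histogram, then do the same with everything pooled. Individual patches will be ragged and may show only one hump. What would change my report is a hump absent from the pooled fit but visible within patches as well.

In that case I'll record both humps and which one τ picks in each patch. Perhaps the patches share two expansions and kept different peaks by chance, though old lineages meeting again could also explain it. Before giving τ any meaning, I'll simulate one expansion followed by another, timed from the humps, to see whether that could produce such curves.

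The pollen team will get two provisional age ranges if a recurring peak is missed, and the conventional τ dating otherwise.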